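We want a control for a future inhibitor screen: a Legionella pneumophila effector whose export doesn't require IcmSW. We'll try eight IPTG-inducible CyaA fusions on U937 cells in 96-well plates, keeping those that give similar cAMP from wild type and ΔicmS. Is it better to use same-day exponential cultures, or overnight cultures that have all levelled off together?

Your selection relies on a mutant lacking one function and keeping the rest. Functions built on the same supports often fail together, making the targeted one seem indispensable. In yeast, for example, a mutation used to stop the origin recognition complex from splitting ATP also weakens its hold on DNA under stringent conditions.

Deleting icmS likewise costs more than adaptor activity. Once the cells enter stationary phase, they break down DotL, the Dot/Icm coupling protein, and export suffers even for effectors with no use for IcmSW. You could reject perfectly good controls. Letting the cultures level off together offers no protection, as only the mutant is affected.

Take the same-day option, since the apparatus is already working in growing bacteria. Locate the onset of DotL loss with hourly blots. Give about 2.5 hours of IPTG starting in early exponential phase, and harvest in late exponential phase before that onset. Put the known independent effector RalF on each plate, and discard candidates only when its export is about equal from both strains.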